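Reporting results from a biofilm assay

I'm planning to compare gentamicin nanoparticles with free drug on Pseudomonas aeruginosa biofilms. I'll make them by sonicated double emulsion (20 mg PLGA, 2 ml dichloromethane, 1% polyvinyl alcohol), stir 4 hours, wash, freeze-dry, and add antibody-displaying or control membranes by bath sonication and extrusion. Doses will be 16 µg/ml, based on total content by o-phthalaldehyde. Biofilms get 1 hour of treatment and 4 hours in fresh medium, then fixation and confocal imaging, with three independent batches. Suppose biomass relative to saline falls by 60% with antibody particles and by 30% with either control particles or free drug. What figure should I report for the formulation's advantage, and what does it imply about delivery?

If the reported advantage proved wrong despite satisfactory controls, the first step to revisit would be dose assignment, because o-phthalaldehyde measures primary amines rather than available antibiotic. Inactivation during processing could escape that assay, but gentamicin is a robust small molecule with no folded structure to lose. Dichloromethane, sonication and freeze-drying are unlikely to destroy an appreciable fraction. Some drug will remain inside the PLGA during the short exposure, but that is part of the formulation's performance at equal total dose, and it would not create a false advantage over free drug.

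The same assay could overstate the dose if membrane amines contribute signal, or if content is measured before drug is lost during coating. Both errors would tend to understate particle performance and should affect the two coatings similarly. Explaining a 60% versus 30% reduction would require a substantial dosing difference between nearly identical preparations. That is unlikely, and assaying finished particles against drug-free coated blanks would check it.

The remaining possibility is that the antibody coating reduces biomass by itself. An hour of antibody binding, without complement or phagocytes, is unlikely to remove that much established biofilm. Drug-free antibody particles would test this, and any effect would alter the mechanism rather than the measured advantage.

The figure to report is a 30 percentage point greater biomass reduction than with either free drug or control particles, at 16 µg/ml total gentamicin. Equivalently, remaining biomass is 40% versus 70% of saline, or about 43% lower. The reduction is twice as large, although that does not establish twice the potency. The comparison with control particles supports antibody-dependent delivery, most plausibly through retention on the biofilm and continued release after the medium change. It does not by itself demonstrate deeper penetration or quantify killing.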